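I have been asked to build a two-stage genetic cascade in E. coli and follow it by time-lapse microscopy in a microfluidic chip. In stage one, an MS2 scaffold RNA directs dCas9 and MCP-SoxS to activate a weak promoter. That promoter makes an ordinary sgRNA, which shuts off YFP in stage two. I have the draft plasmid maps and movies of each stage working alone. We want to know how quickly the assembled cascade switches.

As drawn, stage one makes its own rival. Plain sgRNA seems to win dCas9 over scaffold RNA, even without a target, so its accumulation could largely shut down the activation that produces it. I would be timing that interference along with the cascade.

I will therefore build both guides on the b2 scaffold with one 3′ MS2 hairpin. The first will bind about 81 bases upstream of its target's transcription start. The second will bind downstream of the YFP promoter, where it should block expression despite carrying SoxS. I need to verify that position, provide MCP-SoxS for both guides, and keep expression modest and leak low, because dCas9 can still run short.

Labs report mixed outcomes, and nobody has given me measured affinities, so I want a direct check. In a test strain, I will let stage one drive a reporter and induce the second guide separately, imaging neither, each and both. With the second guide's binding site removed, inducing it should leave activation steady. Otherwise, I will lower its expression and recheck repression.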